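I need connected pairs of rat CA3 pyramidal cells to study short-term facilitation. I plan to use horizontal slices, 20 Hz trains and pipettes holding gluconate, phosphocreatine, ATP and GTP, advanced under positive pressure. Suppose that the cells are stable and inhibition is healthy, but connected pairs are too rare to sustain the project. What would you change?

Your way of finding a working connection also delivers chemicals to it. When a detection method acts on its target, it can remove the very thing being sought, and do so reproducibly. In yeast, a tagged fragment used to follow prion aggregates can erase a mutation's effect on their size, possibly by recruiting chaperones.

Your pipette solution could likewise produce false negatives, and you might abandon a usable preparation. Healthy inhibition is no reassurance, because it persists while excitation is hidden.

Whole-cell recording itself can mask CA3 pyramidal connections, possibly by spilling ATP and GTP on approach. It finds about one per hundred directions or fewer, compared with four or five by nucleotide-free patching or voltage imaging. Before blaming the circuit or the cutting, alternate your solution with an ATP/GTP-free version in separate, matched slices. Allow roughly 500 directions each and keep pressure low. Since rundown could distort your facilitation measurements, repeat a reference train throughout each recording.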